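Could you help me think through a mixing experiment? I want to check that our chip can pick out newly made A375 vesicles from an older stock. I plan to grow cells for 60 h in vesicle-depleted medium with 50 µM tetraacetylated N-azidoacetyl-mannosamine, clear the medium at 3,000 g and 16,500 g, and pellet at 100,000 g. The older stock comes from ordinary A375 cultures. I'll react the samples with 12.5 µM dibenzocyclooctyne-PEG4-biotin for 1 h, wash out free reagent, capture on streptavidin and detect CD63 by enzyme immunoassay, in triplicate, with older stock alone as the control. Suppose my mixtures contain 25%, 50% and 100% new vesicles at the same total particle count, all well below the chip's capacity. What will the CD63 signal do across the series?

Let's follow what gets onto the chip. Over 60 hours, the cells incorporate azido sialic acid into their surface glycans, and vesicles carrying those glycans can be biotinylated. The older stock has CD63 but no azide, so it should wash away. Some early vesicles will be poorly labelled, and the click reaction may be incomplete, but we use the same new preparation in every mixture. Those losses lower the slope without changing the proportions.

Could the older vesicles be captured anyway? Cyclooctynes react slowly with thiols, and vesicles can stick nonspecifically. To flatten our series, that capture would have to rival the azide-dependent capture, which is unlikely at 12.5 µM for an hour. Our older-stock control, taken through the same reaction, measures it directly.

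We should also consider leftover biotin reagent occupying the streptavidin. That would matter after a poor cleanup, but we are washing it out, and the vesicle load is well below capacity, so we have little reason to expect competition or a plateau.

We should see CD63 signal rise approximately linearly with the fraction of new vesicles. After subtracting the older-stock background, the 25%, 50% and 100% samples should read about 1:2:4, provided we read the enzyme reaction in its linear range. Older stock alone should sit near the blank. Although total particle count stays constant, the number we can capture rises, which is the selectivity we want to demonstrate.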